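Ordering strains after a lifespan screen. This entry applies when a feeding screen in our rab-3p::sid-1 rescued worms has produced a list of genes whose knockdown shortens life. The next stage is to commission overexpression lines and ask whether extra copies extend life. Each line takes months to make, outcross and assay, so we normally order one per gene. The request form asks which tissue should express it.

Treat each hit as neuronal, intestinal or both until these steps are complete.

1. Check the gene's intestinal expression, including in older adults. Gut-expressed hits are most at risk because *rab-3* transgenes can become active there from around day 5 of adulthood.
2. Image the driver on adult days 1, 5 and 10 beside nontransgenic age-mates, because old guts autofluoresce. Evidence is limited and constructs may vary.
3. Challenge the screening strain with *elt-2*, *bli-3* and *unc-112* RNAi, since intestine, hypodermis or muscle can respond without visible fluorescence.
4. Quantify reporter silencing in neurons and other tissues of aged animals. This step matters most, because larvae can pass every test before the promoter changes.
5. Include RNAi-competent and unrescued worms, and confirm that each hit leaves unrescued lifespan alone. This detects residual silencing but cannot detect transgene leakage.
6. Retest hits with *nhx-2p::rde-1* rescue, because similar shortening means the gut could account for the screen result.

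Request neuronal expression when silencing stays confined or verified gut knockdown has no effect. Otherwise, budget for both tissues. Check the new drivers in old animals too.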